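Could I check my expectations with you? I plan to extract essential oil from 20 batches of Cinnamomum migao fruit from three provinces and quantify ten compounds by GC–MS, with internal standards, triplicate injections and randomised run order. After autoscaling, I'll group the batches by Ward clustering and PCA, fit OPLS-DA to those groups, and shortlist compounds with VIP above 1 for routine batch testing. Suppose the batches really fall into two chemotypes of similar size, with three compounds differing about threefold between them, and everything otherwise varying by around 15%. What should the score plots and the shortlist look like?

I start with the size of the signal. A threefold difference against 15% scatter puts the chemotypes roughly seven standard deviations apart on each marker. After autoscaling, those three compounds move together, while the other seven contribute mostly uncorrelated noise.

Could OPLS-DA be fitting noise with only 20 batches? Squared VIP values average one, so three strong markers take up most of the total of ten. An irrelevant compound would need a chance correlation with group of roughly 0.55 to pass. That happens about 1% of the time per compound, so a false marker is possible but unlikely.

I also notice that the groups come from the same data, so OPLS-DA separation cannot independently confirm them. That would matter with weak structure, but here unsupervised PCA should show the gap by itself.

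So I expect two clear clouds along PC1, which should explain roughly a third of the variance, with PC2 showing scatter within groups. Ward clustering should recover essentially the same split, and OPLS-DA should separate it cleanly on the predictive axis. The shortlist should be the three real markers, with VIP values of roughly 1.7, and the others mostly below 0.7.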